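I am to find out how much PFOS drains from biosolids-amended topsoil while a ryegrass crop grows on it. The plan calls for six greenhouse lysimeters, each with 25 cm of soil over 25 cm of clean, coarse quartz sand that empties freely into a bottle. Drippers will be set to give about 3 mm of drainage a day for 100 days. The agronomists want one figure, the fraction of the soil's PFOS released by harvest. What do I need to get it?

Most people would total the PFOS in the bottles and divide by the starting inventory. That could come out far too low. Under steadily irrigated contaminated topsoil, a thick, drained sand bed retains PFOS, and the main breakthrough takes months to start. My bottles might catch little beyond a small start-up pulse.

I expect 300 mm of drainage. Modelling of thick, coarse beds near 20% saturation suggests a mean delay of roughly 60 mm per centimetre, or 1,500 mm for mine. That may be an overestimate, and the rise starts well before the mean, but I clearly need to check.

I'll drip leachate-strength PFOS through two small outlets, with and without the bed, at 3 mm a day, and compare their lags in cumulative drainage. If the difference takes up much of my 300 mm, I'll first try less sand or none in small pots of this soil. The benefit is unproven, so I'll watch for escaping fines and altered wetness.

If sand stays, I'll model its retention and keep collecting past harvest, through the main breakthrough. Then I'll extract the bed and count its PFOS as released from the soil.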